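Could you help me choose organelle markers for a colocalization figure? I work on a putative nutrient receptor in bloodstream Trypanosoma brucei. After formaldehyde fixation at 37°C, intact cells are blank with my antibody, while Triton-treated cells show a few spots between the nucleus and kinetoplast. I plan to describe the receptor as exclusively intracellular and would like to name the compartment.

First check for a missed surface pool. Warm fixation can hide proteins beneath the variant surface glycoprotein coat, apparently by cross-linking it into a barrier that Triton cannot open.

Chill the cells with five volumes of ice-cold PBS (pH 7.5, 10 mM glucose, 40 mM sucrose), wash at 4°C, then fix in 3% paraformaldehyde for 10 minutes at 0°C. Your receptor may be unaffected, so compare both temperatures with and without Triton, using coat-shielded ISG-70 as a control. If cold fixation reveals specific staining without detergent, reconsider "exclusively intracellular" before choosing markers.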